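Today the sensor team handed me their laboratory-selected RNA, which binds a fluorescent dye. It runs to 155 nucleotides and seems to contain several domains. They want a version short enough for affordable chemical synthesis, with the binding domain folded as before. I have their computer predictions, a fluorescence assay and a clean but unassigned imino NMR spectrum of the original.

My instinct is to drop predicted stems until something breaks, but that could leave them paying for needless sequence. Folding can fail at one length and return at a smaller one, once a mispairing remnant is gone. The predictions also won't tell me whether one last residue supports a distant contact.

So I will transcribe a series losing 10 nucleotides per side each time, keeping track of any added starting bases. Swapping primer partners will give me uneven cuts, and I must carry these beyond the failures. With sample conditions constant, I will look for unfamiliar imino lines and vanished core lines. My working definition of core is any original line that survives in a smaller piece.

Two adjacent rejects could hide a winner. Across such a change in pattern, I will build up from the smaller piece one residue at a time, then tackle its far end. This RNA may be forgiving, as there is little evidence either way. The smallest faithful piece still needs a NOESY comparison and the dye assay, since matching iminos cannot guarantee an intact pocket.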